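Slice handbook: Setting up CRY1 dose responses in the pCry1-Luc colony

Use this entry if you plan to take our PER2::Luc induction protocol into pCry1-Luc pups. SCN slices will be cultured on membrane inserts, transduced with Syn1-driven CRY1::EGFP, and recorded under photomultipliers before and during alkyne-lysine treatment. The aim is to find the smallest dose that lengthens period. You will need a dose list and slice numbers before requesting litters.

1. Retain 1 mM. It looks inactive in PER2::Luc but adds about an hour in pCry1-Luc, so copying only the effective PER2::Luc doses would overestimate your minimum.
2. Pilot both lines simultaneously at vehicle, 1 mM and 10 mM. Use a single virus batch, so that batch cannot masquerade as a line difference.
3. Add spare slices at 10 mM, because some pCry1-Luc traces become too damped to fit.
4. Calculate each slice's period change and image its EGFP at one set time after induction. Fluorescence climbs for days, so mixed imaging times are not comparable.
5. Compare the lines. A gap at matched fluorescence shows different sensitivity and calls for separate calibration, without proving the reporter responsible. If only matching fluorescence closes it, set doses by expression. If equal doses agree in a pilot precise enough to reveal the gap, batch or cohort is the likelier cause and no correction is needed.
6. Request enough litters to detect somewhat less than an hour at 1 mM in pCry1-Luc, which leaves a margin for a modest response.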